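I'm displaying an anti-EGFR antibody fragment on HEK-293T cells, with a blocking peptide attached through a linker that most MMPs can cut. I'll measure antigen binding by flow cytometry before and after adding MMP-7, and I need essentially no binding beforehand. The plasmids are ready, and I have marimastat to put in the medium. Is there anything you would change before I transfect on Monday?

Change the host. HEK-293T expresses MMP-2, -11, -15, -16 and -17, and can unmask your fragment almost completely before you add enzyme. Expect marimastat to leave some binding.

Knock out all five genes: electroporate Cas9 with three guides per gene, sort single cells, and sequence every locus. Allow at least several weeks, then display your fragment on a verified clone.

Evidence is limited and results differ between labs, so check that undigested binding, normalized to expression, matches a control with an equally long 3C protease linker, which these cells cannot cut.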